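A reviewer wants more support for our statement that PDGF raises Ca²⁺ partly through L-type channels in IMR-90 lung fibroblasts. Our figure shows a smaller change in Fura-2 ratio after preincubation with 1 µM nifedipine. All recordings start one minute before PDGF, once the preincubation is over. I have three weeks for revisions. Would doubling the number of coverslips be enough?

More coverslips would leave the same ambiguity. Nifedipine alone can trigger a Ca²⁺ rise in lung fibroblasts, which could shrink your measured change without any channel being blocked. This rests on slim evidence, but your recordings start too late to exclude it. Even matching baselines would not rule out an earlier transient that depleted stores.

Use the three weeks for two experiments. First, challenge the cells with saline containing about 50 mM KCl and correspondingly less NaCl, then verify that they respond to PDGF. If responsive cells show no potassium-evoked entry, withdraw the statement.

Second, capture the missing interval on fresh coverslips. Acquire two minutes of untreated baseline and continue through five to ten minutes of nifedipine, protected from light. Measure each cell's departure from its untreated ratio against vehicle controls.

If Ca²⁺ climbs, your figure cannot support the claim, even after subtracting that climb. Try a chemically unrelated blocker, first by itself. If Ca²⁺ holds steady, continue into PDGF with the drug present. Keep the statement only when a blocker that leaves resting Ca²⁺ unchanged suppresses responses to both potassium and PDGF.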